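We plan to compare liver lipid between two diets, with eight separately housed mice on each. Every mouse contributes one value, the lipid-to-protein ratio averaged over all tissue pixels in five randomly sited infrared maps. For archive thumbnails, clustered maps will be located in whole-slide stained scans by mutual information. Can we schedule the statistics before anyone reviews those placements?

Many would first ask whether you are counting maps as independent animals, but one value per mouse takes care of that.

The placement step does use a score with an unwanted contributor, which can push the wrong candidate to the top. Similarly, a supposed stress dye gives more total light in untreated tumour spheroids simply because they hold more living tissue. Mutual information can favour windows containing glass, because it accepts tissue over background as agreement, and some thumbnails may well end up at section edges.

To bias your comparison, though, those positions would have to select or label the spectra. Yours are chosen at random and grouped by mouse, so moving a thumbnail changes no value. Run the statistics as soon as the spectra are processed, comparing eight means with eight.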